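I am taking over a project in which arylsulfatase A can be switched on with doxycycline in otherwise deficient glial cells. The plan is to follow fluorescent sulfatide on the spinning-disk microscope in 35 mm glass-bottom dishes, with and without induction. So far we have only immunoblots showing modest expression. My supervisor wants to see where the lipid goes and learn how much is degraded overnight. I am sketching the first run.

Load with a transfection reagent, and save the medium when imaging ends. For one dish, that means dissolving 5 nmol of dry NBD-sulfatide in 1.5 µL methanol, adding 1.5 µL FuGENE HD, and pipetting the mixture into phenol red-free medium. I will allow 6 hours for uptake, wash, and chase for 18 hours.

My reflex would have been BSA, but it delivers only about a third or a quarter as much. The cationic reagent probably carries this anionic lipid the way it carries DNA. The benefit is uncertain in our line, so a BSA dish belongs in the pilot.

Images can confirm that label reaches perinuclear vesicles, although some may be in the Golgi within about four hours. They cannot give me turnover, since substrate and products carry the same dye, NBD bleaches, and most product exits the cell. For that number I will concentrate each dish's chase medium on C18 and quantify NBD-galactosylceramide and NBD-fatty acid by TLC against standards. Long movies can use BODIPY-sulfatide in sister dishes, because it fades less.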